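Can a molecule do its job and leave the detector silent?

Some transistor sensors detect cortisol with aptamers, short DNA strands that bind it. The signal, however, comes from a change in the strand's shape. At certain temperatures binding continues without any signal, probably because the strand is already folded, and a usable aptamer looks worthless.

Likewise, labelled nicotinic acid can raise the coenzyme NAD+ in mice whose usual pathway is blocked, yet leave the new product unlabelled, probably because an enzyme exchanges the labelled ring. Counting label misses the increase. The chemistries differ, but each measurement relies on an additional event that success need not include.

**Worked case**

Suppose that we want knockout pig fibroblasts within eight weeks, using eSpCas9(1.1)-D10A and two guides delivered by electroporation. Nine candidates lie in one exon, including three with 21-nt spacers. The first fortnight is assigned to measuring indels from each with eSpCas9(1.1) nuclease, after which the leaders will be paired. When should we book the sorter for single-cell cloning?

The date rests on a preliminary test that asks more than the application does. Anything that fails only the surplus demand will be counted as inactive. Here that demand, like refolding or keeping a label, is breaking both strands with one guide. The nuclease needs its HNH and RuvC domains, whereas D10A uses only HNH. This, or help from a strong partner, may explain why weak guides can make excellent pairs in human cells. The pig schedule may therefore spend a fortnight eliminating its best option.

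Unlike the sensor, this screen calls for a different reagent, rather than a different temperature. Start with the nickase, and reject no guide on nuclease performance or spacer length. Test all opposite-strand, PAM-out pairs within roughly 100 bp in three independent replicates, with single-guide and non-targeting controls. Measure delivery around day 3 and knockout around day 10. Book the sorter provisionally for week five, after repeating the leaders and sequencing across both nicks.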